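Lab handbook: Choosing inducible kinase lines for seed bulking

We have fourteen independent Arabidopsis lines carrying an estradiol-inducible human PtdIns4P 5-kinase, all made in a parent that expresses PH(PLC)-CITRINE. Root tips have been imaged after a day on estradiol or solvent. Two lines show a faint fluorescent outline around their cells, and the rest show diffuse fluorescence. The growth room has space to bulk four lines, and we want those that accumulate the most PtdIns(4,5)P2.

These images arise from a sensor partitioning between cytosol and membrane, so they show only the lipid it manages to bind. In Arabidopsis roots, PH(PLC) can stay cytosolic despite a massive rise in PtdIns(4,5)P2. The cause is unresolved, although competing proteins or rapid turnover may be responsible. Your best lines could be among the twelve diffuse ones.

1. **Measure lipids in all fourteen lines and the parent.** This matters most, because a line discarded on its image never gets a second test. Prepare induced and mock samples, each with at least three replicates of three seedlings about six days old.
2. **Label each sample with 10 µCi of ³²P-orthophosphate for about 20 hours.** Extract the lipids, separate them by thin-layer chromatography, and quantify by phosphorimaging. Phosphoinositide mass spectrometry also avoids relying on the sensor.
3. **Divide PtdInsP2 and PtdInsP by total labeled phospholipid.** This corrects for uptake and loading. Calculate induced/mock fold changes for both fractions and for PtdInsP2/PtdInsP.
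4. **Keep lines whose PtdInsP2 and ratio rise reproducibly beyond the parent's response.** Require parent-like mock levels to exclude leaky lines. Twofold is an unvalidated starting cutoff, so adjust it to your replicate scatter.
5. **Vary dose and time in the retained lines.** Product should rise as substrate falls. Choose the shortest adequate induction, since root defects can appear within 12 hours.
6. **Image the PtdIns4P sensor PH(FAPP1) for support.** Use another color or segregate away PH(PLC). A lower membrane/cytosol ratio after induction suggests substrate consumption, but it is not calibrated for ranking lines.

Do not try to rescue the original screen with brefeldin A, which disturbs trafficking and phosphatase localization. When reporting results, note that standard chromatography does not resolve isomers and that whole seedlings dilute local changes. Because PtdInsP also falls, phenotypes cannot be assigned to PtdIns(4,5)P2 alone.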